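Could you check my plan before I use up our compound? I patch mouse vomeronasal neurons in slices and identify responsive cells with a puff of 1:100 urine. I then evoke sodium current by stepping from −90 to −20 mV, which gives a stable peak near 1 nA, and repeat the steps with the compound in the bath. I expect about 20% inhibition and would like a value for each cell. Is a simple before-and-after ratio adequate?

Sensory currents evoked by diluted urine are only a few picoamperes, too small to reveal modest block. Measuring inhibition of that sensory pathway would call for 10 nM estradiol disulfate (E1050) and a search for its scarce responders, which give around 500 pA. Your measured current, however, comes from a voltage step, and 20% of it is already about 200 pA. Keep your plan. Subtract leak, compensate and monitor series resistance, and average several sweeps per condition. Then calculate 1 − I(drug)/I(control) for each neuron and confirm that washout restores the peak.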